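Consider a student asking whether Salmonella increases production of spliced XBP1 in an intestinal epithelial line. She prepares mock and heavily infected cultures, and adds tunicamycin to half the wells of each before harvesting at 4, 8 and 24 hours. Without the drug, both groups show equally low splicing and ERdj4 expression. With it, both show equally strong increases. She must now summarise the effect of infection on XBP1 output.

The infected cultures splice normally when given tunicamycin. Flat splicing can conceal IRE1 activity when infection depletes RTCB, the enzyme that rejoins the cleaved transcript, but these cells plainly retain that capacity.

The ordinary reading therefore stands. The student compares spliced/total XBP1 between drug-free infected and mock wells at each harvest and reports no detectable increase in XBP1 output. IRE1 kinase signalling is a separate question that she has not asked. Since evidence on splicing during infection is mixed across laboratories, readers should confirm this capacity in their own model.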